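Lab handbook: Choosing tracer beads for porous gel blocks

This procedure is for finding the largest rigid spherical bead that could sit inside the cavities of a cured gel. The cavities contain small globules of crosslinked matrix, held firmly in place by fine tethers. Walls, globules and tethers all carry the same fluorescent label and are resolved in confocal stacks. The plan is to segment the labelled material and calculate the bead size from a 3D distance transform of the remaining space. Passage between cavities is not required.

Run the transform on the mask as segmented.

1. Keep the globules as matrix. Inclusions cause underestimates when you want a cavity's wall-to-wall diameter, but these are fixed and obstruct a bead just as a wall does. Erasing them would promise room that the bead does not have.
2. Compute distances with calibrated voxel dimensions, so that each value gives the physical clearance around that point.
3. Double the largest distance in each cavity, because that clearance is the bead's radius. Choose beads no larger than this diameter.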